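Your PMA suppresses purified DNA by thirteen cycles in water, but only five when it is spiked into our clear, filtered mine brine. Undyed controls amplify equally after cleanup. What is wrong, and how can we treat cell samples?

Most likely, the salt is weakening PMA's binding to DNA, especially if magnesium or calcium is high. Your undyed controls argue against PCR inhibition or extraction loss. Acidity or dissolved iron is the next suspect.

Repeat the spike in neat, tenfold and hundredfold diluted brine, alongside neutral NaCl of similar ionic strength. Poor suppression in NaCl implicates salinity, while good suppression points to divalent ions, metals or pH.

For cells, collect by filtration or centrifugation and treat in the weakest buffered saline they tolerate. Check counts before and after, because extreme halophiles can lyse. If they need high salt, try two rounds of 50 µM PMA and a longer amplicon (about 600 bp), with live and killed controls. For Halobacterium, use 2 M NaCl, 25 mM KCl and 15% sucrose, with 5 mM EDTA to loosen the S-layer for dye entry. Other species need their own validation. Should the controls still separate poorly, use culture or an activity assay in native brine.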